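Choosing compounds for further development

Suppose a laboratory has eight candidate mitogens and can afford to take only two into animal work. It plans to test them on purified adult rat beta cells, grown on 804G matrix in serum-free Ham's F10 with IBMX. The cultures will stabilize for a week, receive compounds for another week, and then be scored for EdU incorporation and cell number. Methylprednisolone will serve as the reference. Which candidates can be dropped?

This schedule cannot justify dropping any of them. By day 6 after seeding, these cells have lost their proliferative response to methylprednisolone, although they remain alive. The reference itself would look inactive. Whether other mitogens face the same deadline is unknown, so a candidate that fails after a week's delay has not been fairly tested.

The remedy is to keep the two-week endpoint and fill the whole interval with treatment. After overnight attachment, count live cells and add the candidates, vehicle or 1 µM methylprednisolone to separate wells. Renew medium and compounds every 72 hours. Supply 10 µM EdU for the final 72 hours, and count again on day 14. Continuous methylprednisolone keeps DNA synthesis elevated throughout this late labeling period and yields roughly 1.5 times the starting cell number.

Read the reference wells first. If they have not expanded, repair the assay before ranking anything. If they have, accept that candidates with no gain over vehicle do not expand these cells at the tested dose, and choose the two finalists from those that do.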